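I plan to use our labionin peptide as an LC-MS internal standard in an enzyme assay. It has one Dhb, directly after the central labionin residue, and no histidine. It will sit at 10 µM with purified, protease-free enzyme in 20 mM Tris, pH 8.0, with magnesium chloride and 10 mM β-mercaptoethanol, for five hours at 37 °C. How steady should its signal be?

Proteolysis is the usual fear with a peptide standard, but your enzyme is free of proteases. I would look instead at the normally sluggish group that you have held in a ring, next to a reagent in large excess. A ring can make such a group more reactive, probably by bending it toward the shape of its product. Here the group is Dhb and the reagent is your reductant, so the standard is likely to dwindle and inflate every late analyte reading.

Labionin can strongly activate the adjacent Dhb toward thiols, despite its bulky quaternary carbon. Linear Dhb survives your conditions, but you could lose over 70% of this standard. That figure rests on one scaffold, so incubate your peptide in the buffer alone and look for +78.01 Da at one and five hours. If that peak grows, don't reject the batch as badly cyclized. Leave out the thiol if the enzyme allows it, or choose another standard.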